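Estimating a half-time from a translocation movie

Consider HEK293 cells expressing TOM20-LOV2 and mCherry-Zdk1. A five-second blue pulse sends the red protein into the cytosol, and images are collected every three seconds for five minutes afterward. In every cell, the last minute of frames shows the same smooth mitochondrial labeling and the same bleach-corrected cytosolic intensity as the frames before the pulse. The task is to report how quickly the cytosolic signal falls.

Fit each cell's dark-phase trace to F(t) = P + A exp(−kt), measuring time from the end of the pulse and leaving the plateau P, amplitude A and rate k free. The half-time is ln(2)/k. Take the readings from a region clear of the nucleus and dense mitochondria, and inspect the residuals as you would for any fit.

A half-time can mislead when released protein fails to return. The plain TOM20-LOV2 anchor tends to aggregate, and a cargo such as GEF-H1 can stay cytosolic even though LOV2 has reverted. A pooled curve may then blend cells that recover with cells that do not.

Here, every cell ends at its starting intensity with its mitochondria smoothly labeled again. Recapture is therefore complete for this cargo and pulse, and there is no reason to rebuild the anchor, record extra cells or exclude any for failed recovery.

Report the mean or median half-time with its spread, the number of cells and the pulse length. An averaged, normalized trace is a fair illustration of the result.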